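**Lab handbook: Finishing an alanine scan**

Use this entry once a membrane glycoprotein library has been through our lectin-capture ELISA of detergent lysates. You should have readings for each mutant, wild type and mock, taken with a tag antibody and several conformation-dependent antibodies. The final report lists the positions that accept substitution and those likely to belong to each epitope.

A report written straight from these plates could describe a fragile region as tolerant. Mutants that bind well after extraction can fail the whole panel in cells, possibly because detergent and lectin alter epitope exposure or select certain molecules.

1. Confirm that antibodies and lysate were titrated into the linear range against wild type, since excess can conceal partial losses.
2. Convert readings to 100 × (mutant − mock)/(wild type − mock), which puts antibodies on a common scale. Set aside mutants with tag signals under about 40% of wild type, because scarce protein gives weak binding regardless of fold.
3. Flag possible global misfolding when every conformational antibody is under 50%. Cover several independent sites so that local damage cannot trigger the flag.
4. **Repeat the panel by flow cytometry on fixed, permeabilized cells, including mutants that passed.** This step matters most, as retesting failures alone cannot uncover missed defects. Titrate again, aim for over five times background, and keep the criterion unchanged. Any subset must include conserved and buried positions.
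5. Label mutants as retained in both, impaired in both, or format-dependent, using replicates to exclude scatter near the cutoff. Group them by structural region, since overall agreement can hide one region with many times more failures on cells.
6. Test disagreements by surface delivery or signaling, because cell staining can also mislead. Lost function shows that a residue matters without proving misfolding.
7. Among unflagged mutants, nominate epitope residues where the test antibody is under 25% and noncompeting controls exceed 75%. Consult any structure, as residues supporting a site from behind can qualify too.

Evidence for large format gaps is narrow, so measure yours and apply no correction factor. If cells cannot be tested, write that mutants "retained antibody binding after solubilization and lectin capture" and leave tolerance undecided.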